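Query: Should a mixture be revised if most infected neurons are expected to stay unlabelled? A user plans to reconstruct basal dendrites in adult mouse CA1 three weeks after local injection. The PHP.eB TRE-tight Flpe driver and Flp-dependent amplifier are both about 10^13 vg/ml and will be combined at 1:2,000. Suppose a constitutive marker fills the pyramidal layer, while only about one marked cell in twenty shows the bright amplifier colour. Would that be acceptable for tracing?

Assessment: This would be normal operation. Low counts deserve suspicion when a hippocampal dilution has been carried into a different region. Purkinje cells are the clear example, as they reach comparable sparseness at about 1:30 and could be underlabelled by a CA1 mixture. A change of recombinase, TRE variant or species also calls for fresh titration.

Here the injection is in adult mouse CA1, with the standard vectors, route and interval. Ratios from 1:10,000 to 1:1,000 label up to roughly a tenth of infected cells in that setting, and 1:2,000 sits inside the range. One cell in twenty is the kind of scattered labelling that tracing requires. Widespread marker would also confirm that the virus had reached its target.

Action: Do not import the cerebellar dose. Adding driver raises the labelled fraction in CA1, and by 1:100 about half of infected cells are on, which makes dendrites hard to assign. Record the fraction as usual, select well-separated neurons outside the dense centre, and proceed with reconstruction at 1:2,000.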